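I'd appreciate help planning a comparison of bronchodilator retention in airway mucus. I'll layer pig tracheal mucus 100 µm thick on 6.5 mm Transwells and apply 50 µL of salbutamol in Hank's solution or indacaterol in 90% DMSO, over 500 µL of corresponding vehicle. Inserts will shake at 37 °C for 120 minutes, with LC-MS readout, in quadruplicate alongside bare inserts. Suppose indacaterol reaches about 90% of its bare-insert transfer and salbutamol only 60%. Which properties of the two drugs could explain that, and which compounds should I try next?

Before assigning that gap to the drugs, consider what each vehicle does to the mucus. A 100 µm layer on a 6.5 mm insert is only about 3 µL, and yours would sit in 550 µL of vehicle. Solvent diffuses across that distance in seconds to minutes, so the indacaterol mucus would spend almost the whole run in roughly 90% DMSO.

A percent or so would probably matter little, but 90% replaces most of the gel's water, extracts lipids and disrupts mucin associations. It also largely removes the hydrophobic driving force for indacaterol to bind mucus. Bare inserts correct for the vehicle's effects on free diffusion and the filter, but they contain no mucus to damage. Indacaterol could therefore look freely permeable even though, as the more lipophilic drug, it might be retained more than salbutamol in water.

Your 90% versus 60% could not be attributed to any drug property, and I wouldn't choose new compounds from it. Run these same two next, both in Hank's solution with the same low DMSO content, around 0.5%, in both chambers. LC-MS should let you work near 1 µM, where you can confirm that indacaterol stays dissolved and measure recovery from both chambers and the mucus. If a gap remains in that matched vehicle, add terbutaline, formoterol and salmeterol to test whether retention follows lipophilicity.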